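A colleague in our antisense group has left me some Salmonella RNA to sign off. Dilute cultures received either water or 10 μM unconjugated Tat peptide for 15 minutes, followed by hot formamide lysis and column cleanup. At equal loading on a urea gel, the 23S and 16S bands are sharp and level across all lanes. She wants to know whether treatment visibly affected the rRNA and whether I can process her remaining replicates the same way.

Seeing Tat and hot formamide together makes me pause. That extraction can give a large apparent size shift in 23S and 16S, even with a column afterward, when cells have been treated with Tat joined to a peptide nucleic acid. For such samples I would use lysozyme and compare the two lysis methods on the same columns.

These cells received only the unconjugated peptide, though. No culture contained a PNA conjugate, and Tat on its own is not known to cause the shift. Her gel agrees, since the treated bands sit level with the water control. I have no reason to change the lysis or extract everything twice.

I will process the remaining replicates with her protocol, load equal amounts and inspect the bands as I normally would. My answer to her is that this exposure produced no visible change in the size or integrity of the large rRNAs. The sign-off will list the treatments it covers, which are water and free Tat.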